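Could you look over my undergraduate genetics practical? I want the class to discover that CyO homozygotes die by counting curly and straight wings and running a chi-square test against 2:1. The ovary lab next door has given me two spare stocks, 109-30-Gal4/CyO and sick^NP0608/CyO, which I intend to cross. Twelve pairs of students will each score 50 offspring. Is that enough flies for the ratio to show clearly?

Replace one of the stocks before you raise flies for the class. The 109-30-Gal4 insertion lies within *sickie* (*sick*), and it fails to complement the lethal sick^NP0608 allele. You would effectively be crossing two mutants of one gene. Your 2:1 prediction allows for the death of CyO homozygotes, but the offspring lacking CyO die too. Each pair would find about zero straight-winged flies where your worksheet predicts about 17, and larger samples would not restore the ratio.

Here is how I would prepare.

1. Ask for a CyO-balanced stock with a mapped mutation in an unrelated gene, and cross it to either of yours.
2. Run that cross and your original one a generation ahead, scoring about 100 adults from each. The original deserves a check because occasional survivors remain possible.
3. Expand the replacement if roughly a third have straight wings. Fifty flies per pair will then do.
4. Consider keeping the original as a complementation exercise. Under full viability, the probability of n curly flies in a row is (2/3)^n, which is below 1% by the twelfth fly.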